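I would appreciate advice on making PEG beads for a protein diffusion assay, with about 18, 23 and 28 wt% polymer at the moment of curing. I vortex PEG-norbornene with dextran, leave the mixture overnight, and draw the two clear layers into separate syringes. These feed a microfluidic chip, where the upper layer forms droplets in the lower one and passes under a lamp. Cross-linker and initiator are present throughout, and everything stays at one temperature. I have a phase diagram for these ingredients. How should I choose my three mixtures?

Choose three tie-lines whose PEG-rich endpoints are 18, 23 and 28%. Endpoints can mislead when a whole mixture is vortexed and cured immediately, because mixing appears to partly homogenize the phases and pellet content then follows overall PEG. Your layers equilibrate overnight and enter the chip separately. Each droplet is therefore made of the PEG-rich phase and surrounded by liquid already in equilibrium with it, so the ordinary reading of the diagram applies.

1. Confirm that the diagram matches your polymer lots and working temperature, then locate the three tie-lines.

2. Pick a point on each that lies well inside the two-phase region. Moving along a tie-line changes how much of each layer you obtain while leaving their compositions unchanged.

3. Check that you will have enough for both syringes. The lower to upper volume ratio is [(Pt − P)/(P − Pb)] × (ρt/ρb), where P is overall PEG, Pt and Pb are PEG concentrations in the upper and lower layers, and their densities are roughly 1.0 and 1.1 g/mL.

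4. Let the mixtures settle as usual, sealed and protected from light. Withdraw each layer without disturbing the interface.

5. Verify the PEG concentration in an aliquot of each upper layer, using an assay that distinguishes PEG from dextran.

6. Run each upper layer against its own lower layer. Substituting fresh dextran stock could move water into or out of the droplets.

7. Adjust the flows to obtain comparable droplet sizes, and give all three batches the same light dose, sufficient for complete curing.

8. Report the verified endpoint as the concentration at curing. Beads may swell on washing, so measure their diameters before and after transfer to assay buffer. Provided little polymer washes out, multiply the initial mass per volume by the cube of the initial to final diameter ratio to estimate the concentration your protein will encounter.

You do not need to space the mixtures by overall PEG for this process.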